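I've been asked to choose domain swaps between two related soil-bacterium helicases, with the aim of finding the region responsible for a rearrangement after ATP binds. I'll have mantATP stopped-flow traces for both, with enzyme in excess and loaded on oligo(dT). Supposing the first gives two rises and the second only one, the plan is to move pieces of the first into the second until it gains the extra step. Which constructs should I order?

Before ordering anything, I need grounds for thinking the second enzyme lacks the step. One label can't supply them. PcrA's slow rise shows with deac-aminoATP but isn't apparent with mantATP, albeit on limited evidence. Perhaps escaping diphosphate dims and offsets the rise, or perhaps the probes sense different things. My swaps could end up mapping product affinity or the dye's surroundings.

I'll confirm hydrolysis, then measure mantADP binding to each enzyme-DNA complex with the diphosphate in large excess. Plotting kobs against concentration gives kon as the slope and koff as the intercept, which I'll check by an unlabeled ADP chase. With Kd = koff/kon, retention is roughly [E]/([E] + Kd), using enzyme after mixing.

Next I'll try another hydrolyzable analog whose product stays bound. Deac-aminoATP is a candidate, though I must measure its diphosphate's affinity here. Even good mantADP retention wouldn't rule out a blind label.

If both enzymes then show the slow phase, I'll drop the swaps. If the difference survives, I'll proceed, describing the project as mapping a signal difference.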